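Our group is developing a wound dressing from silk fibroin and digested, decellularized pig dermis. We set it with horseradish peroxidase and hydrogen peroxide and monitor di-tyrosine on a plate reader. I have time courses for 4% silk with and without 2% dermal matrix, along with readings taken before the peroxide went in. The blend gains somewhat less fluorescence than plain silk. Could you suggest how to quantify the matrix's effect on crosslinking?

First find out whether your matrix loses fluorescence during the reaction, because that could explain the smaller gain. Decellularized matrix can fade for around ten minutes with peroxidase and peroxide, especially at higher peroxide doses. Your early readings cannot reveal this, and neither would omitting peroxide. The evidence is narrow, so test dermis directly.

1. Run 2% matrix alone beside silk and the blend, giving all three identical doses of both reagents. Include matrix without enzyme to track drift.
2. Measure before and straight after peroxide addition, then every few minutes.
3. If the averaged matrix trace dips, zero those wells at its lowest time point, keep the curve from there onward, and note the drop. Otherwise, subtract baselines normally.
4. Subtract starting values from silk and blend, then plot the blend against the summed silk and matrix curves. The ingredients may interact, so a difference cannot be assigned to silk alone.
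5. Add the drop to the blend's plateau as a rough check. If the shortfall disappears, inhibition remains unresolved.

Finally, test mechanically that the dressing sets.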